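Formulators expect a film holding more drug to release at least as much. With nanoparticles of a poorly soluble drug in a long-lasting gel, it can release less, probably because the drug precipitates before getting out. The general warning is that crowding can move a material into a form that the measurement misses.

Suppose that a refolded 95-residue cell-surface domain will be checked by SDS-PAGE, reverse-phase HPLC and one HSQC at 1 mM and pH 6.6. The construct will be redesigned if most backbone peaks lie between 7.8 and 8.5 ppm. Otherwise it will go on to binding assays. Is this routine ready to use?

Match the parts:

- The heavy drug load corresponds to 1 mM protein.
- Trapped drug corresponds to folded cores in aggregates, whose peaks are too broad to see.
- Poor release corresponds to an underestimate of folding.

A sound construct could thus be abandoned, and neither purity check normally detects noncovalent aggregates. The film may need a new matrix, but the protein may need only different measuring conditions.

The routine is not ready, because clustered peaks can come from a folded domain. Before redesigning, repeat the HSQC at about 20 µM with extended acquisition, and raise CHAPS gradually to about 10 mM. Keep the construct if many dispersed peaks appear. Binding may be impaired by CHAPS, so include a detergent-free experiment that monitors ¹⁵N-labelled partner with a slight excess of unlabelled domain.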